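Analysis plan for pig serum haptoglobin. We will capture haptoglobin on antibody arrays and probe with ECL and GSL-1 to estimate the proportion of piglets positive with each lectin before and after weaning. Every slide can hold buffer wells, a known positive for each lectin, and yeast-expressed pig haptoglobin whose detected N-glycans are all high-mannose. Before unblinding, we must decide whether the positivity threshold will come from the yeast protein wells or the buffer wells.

The yeast protein's negative status rests on a glycan profile, with no measurement of lectin binding. On sandwich arrays, ECL and GSL-1 can bind SDS-denatured human GGT1 from Pichia that has such a profile. Whether yeast-made haptoglobin also binds is unknown to us, and results differ between laboratories. If it does, its threshold will be inflated and we may undercount positive piglets. Buffer alone cannot show what captured protein contributes to the signal, so it will serve as the background against which a protein control is judged.

The choice will be made separately for each lectin, as follows.

1. Before running study sera, we will assay the yeast protein, the known positive and buffer in triplicate. We will use two or three inputs spanning the study range, with the study's sample preparation and lectin lots.
2. An anti-haptoglobin probe will confirm equal capture, so that a low signal cannot be explained by missing protein.
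3. The yeast protein will pass if it remains at buffer background at every input while the positive binds. Passing with one lectin will not qualify it for the other.
4. If it binds, we will first try serum haptoglobin treated with β-galactosidase for ECL or α-galactosidase for GSL-1. We will verify digestion and repeat steps 1 to 3, since treatment does not guarantee a clean control.
5. The initial threshold will be the mean of the passing control's replicate wells plus three standard deviations. Piglets above it will be counted as positive.
6. We will record the control used for each lectin and repeat the qualification whenever a lot changes.

We will use the yeast wells wherever they pass and a validated replacement wherever they fail. No proportion will be calculated for a lectin until one of its controls has passed.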